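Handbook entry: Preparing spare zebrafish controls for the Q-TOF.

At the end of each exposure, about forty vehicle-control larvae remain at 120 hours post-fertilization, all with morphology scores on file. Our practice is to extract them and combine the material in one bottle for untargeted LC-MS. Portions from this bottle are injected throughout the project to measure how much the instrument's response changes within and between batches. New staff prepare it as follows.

1. Confirm the bottle's purpose. Combining larvae is costly when they are biological replicates, because it merges distinct phenotypes and may detect no more than one larva would. This bottle measures instrument variation, which calls for identical portions, so combine them as usual.
2. Freeze-dry the larvae, bead-mill in 80% isopropanol, centrifuge and mix the supernatants thoroughly. Mixing keeps differences between animals from masquerading as drift.
3. Set aside enough concentrated extract for a 50–200% dilution series, then dilute the rest to one larva per 500 µL. This matches study samples made from individual fish.
4. Freeze single-use portions, since repeated thawing can change the extract.
5. Run about five portions per batch with blanks and the dilution series. These expose unstable features, background and signals that ignore concentration.
6. Divide each study intensity by that feature's median in the batch's reference injections, so that batches can be compared.
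7. Verify the loading on any new instrument by comparing filtered features from one, two and ten larvae. Not every lab finds one sufficient.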